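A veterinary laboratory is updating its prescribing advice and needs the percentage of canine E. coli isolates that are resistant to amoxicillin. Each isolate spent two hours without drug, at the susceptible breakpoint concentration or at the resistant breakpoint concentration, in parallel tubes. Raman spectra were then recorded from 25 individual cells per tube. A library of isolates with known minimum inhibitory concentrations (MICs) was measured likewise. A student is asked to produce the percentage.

**1. The usual approach feeds each tube's mean spectrum to a linear classifier. Why can this inflate the percentage?**

Near their MIC, susceptible cells shift either way along one nucleic-acid versus protein signature, or stay put. Suppose 40% move up and 30% equally far down. Most have responded, yet the mean retains a tenth of one cell's shift and resembles resistance. Nor can one flat boundary separate both tails from the middle.

**2. How should the student obtain the figure?**

Take background-corrected, normalised spectra and calculate d = cell spectrum − mean of that isolate's same-day controls. Fit a radial-kernel support vector machine to susceptible library cells, with untreated as "no effect" and inhibitory doses as "effect". Classify the survey cells singly. An "effect" majority at the susceptible breakpoint means susceptible, while a "no effect" majority at the resistant breakpoint means resistant. Divide resistant isolates by all tested, listing unresolved ones separately.

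**3. What needs checking before the advice changes?**

The gain over averaging is unquantified. Compare both with reference results on withheld days and isolates, and confirm that resistant isolates vote "no effect" below their MICs.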